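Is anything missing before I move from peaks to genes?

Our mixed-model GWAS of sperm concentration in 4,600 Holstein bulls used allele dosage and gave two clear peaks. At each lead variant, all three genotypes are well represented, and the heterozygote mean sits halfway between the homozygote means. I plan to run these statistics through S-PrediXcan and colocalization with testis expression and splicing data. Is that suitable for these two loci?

Yes, go ahead with the statistics you have. Substituting recessive-coded results helps when a trait changes only in one homozygous class, because dosage coding then loses much of the signal. Your heterozygotes fall midway, so both loci behave additively and recoding offers no gain. Run S-PrediXcan on expression and splicing, applying Bonferroni correction separately to genes and intron clusters. Then run coloc.abf over about 5 Mb on either side of each peak, and retain significant genes with PP.H4 above 0.8.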